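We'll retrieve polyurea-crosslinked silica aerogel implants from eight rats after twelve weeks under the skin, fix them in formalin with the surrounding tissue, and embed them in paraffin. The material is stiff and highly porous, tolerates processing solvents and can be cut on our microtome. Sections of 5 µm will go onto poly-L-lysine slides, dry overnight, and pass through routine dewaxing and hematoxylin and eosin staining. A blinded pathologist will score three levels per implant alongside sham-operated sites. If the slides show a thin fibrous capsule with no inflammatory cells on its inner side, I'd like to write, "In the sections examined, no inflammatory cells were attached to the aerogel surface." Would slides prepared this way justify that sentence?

Your sentence is about the aerogel surface, so let's follow that surface to the microscope. Formalin should fix attached cells in place, the material tolerates the solvents, and you can cut it. Three levels is limited sampling, but "in the sections examined" covers that. Blinding and sham sites help with scoring the tissue response.

Now the section is on the slide. The paraffin supports it for cutting, but it also ties the aerogel slice to the surrounding tissue, and dewaxing removes that tie. From then on, each part has to hold on to the glass by itself. Poly-L-lysine works well for tissue, which flattens and presents plenty of negative charge. A stiff, mostly empty solid touches the glass at few points, and its polyurea coating covers much of the silica that might otherwise bind. Overnight drying won't necessarily fix that. So there's a real risk that the aerogel floats off during dewaxing or staining, even though the solvents don't damage it.

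What would go with it? Cells attached to its surface or sitting in its outer pores could leave too, particularly if shrinkage had already pulled the capsule away. You would then see a thin capsule with a clean inner side around an empty space, which is just what you'd see if no cells had ever attached. Pale aerogel could make the loss easy to overlook, and the shams have no implant to reveal it.

So that appearance alone wouldn't justify your sentence. Have the pathologist record whether aerogel is actually present with its tissue interface intact, and make the attachment claim only for those sections. Wherever it is missing, write, "A thin fibrous capsule was present, with no inflammatory cells seen on its inner side; the aerogel was not retained, so its surface could not be assessed."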